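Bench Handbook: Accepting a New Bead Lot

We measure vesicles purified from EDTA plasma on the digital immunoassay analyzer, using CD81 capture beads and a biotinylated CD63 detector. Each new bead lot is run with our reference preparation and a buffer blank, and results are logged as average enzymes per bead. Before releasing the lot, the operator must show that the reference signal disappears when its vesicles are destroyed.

1. Take two matched aliquots and add no Tween-20. At up to 15%, it can nearly triple the reading, probably by producing additional fragments bearing both markers.
2. Sonicate one for about 20 minutes, because brief treatment may leave the markers together. Cool it to protect the proteins.
3. Run equal inputs and calculate (sonicated − blank)/(untreated − blank), which corrects for background. Expect a value near zero.
4. On any new sonicator, confirm the timing at 0, 5, 10, 20 and 30 minutes, since supporting evidence is limited.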